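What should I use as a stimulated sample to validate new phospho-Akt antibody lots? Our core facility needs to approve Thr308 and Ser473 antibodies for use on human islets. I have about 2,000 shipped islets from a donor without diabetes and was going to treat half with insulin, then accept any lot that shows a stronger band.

You could reject a good antibody that way. Shipped human islets often respond poorly to insulin and IGF-1, partly because persistent mTOR/S6K1 activity inhibits IRS proteins. That block sits below the receptor, so extra hormone may achieve nothing. Make your reference lysate by lowering mTOR activity during stimulation.

Rest the islets overnight in CMRL-1066 with 10% serum and about 5 mM glucose, then pick 150 into 1 mL per condition. Prepare vehicle, 100 ng/mL IGF-1, the insulin sensitizer MSDC-0160, and both agents together, trying the sensitizer at 10, 20 and 50 µM. After 90 minutes at 37°C, wash cold and sonicate in lysis buffer with phosphatase and protease inhibitors.

Probe with your trusted lots first, normalizing to total Akt. Use the lowest dose at which the combination clearly beats vehicle and IGF-1 at both sites, and confirm that phospho-S6/total S6 drops. Not every lab sees this behavior, so verify it before judging the new lots. If IGF-1 works reproducibly by itself, you can omit the sensitizer.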